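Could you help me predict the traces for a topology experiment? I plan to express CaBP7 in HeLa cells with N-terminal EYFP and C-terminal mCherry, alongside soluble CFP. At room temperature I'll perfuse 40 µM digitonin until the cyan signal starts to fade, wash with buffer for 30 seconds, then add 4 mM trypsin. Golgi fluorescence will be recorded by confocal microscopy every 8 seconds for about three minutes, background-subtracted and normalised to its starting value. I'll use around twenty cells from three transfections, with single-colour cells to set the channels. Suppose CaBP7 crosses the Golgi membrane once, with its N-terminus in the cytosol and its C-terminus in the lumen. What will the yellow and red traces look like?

Digitonin preferentially permeabilises the cholesterol-rich plasma membrane, so a brief treatment, stopped as the CFP starts to escape, should leave the Golgi membrane sealed. Trypsin can then enter the cytosol but cannot reach the Golgi lumen. With your proposed topology, it will cut the exposed N-terminal portion of the fusion, and EYFP will leave the Golgi and diffuse out of the cell. EYFP itself is fairly resistant to proteases, but it only needs to be cut loose. The mCherry will remain inside, attached to the protected transmembrane stub.

Could washout or bleaching produce a fall that looks like digestion? Soluble CFP washes out because nothing holds it, whereas both of your tags are anchored by a transmembrane segment. Removing the intact protein would require solubilising the Golgi membrane, which is unlikely with this short exposure, and it would take yellow and red away together. Bleaching can differ between the two colours, but three minutes at 8-second intervals is only about 23 frames. At ordinary confocal settings, that should cause a modest, gradual decline, quite different from a steep loss that begins when trypsin arrives. Neither effect is likely to obscure the result.

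Both traces should therefore start at 1 and stay close to it until trypsin is added. The yellow trace will then drop steeply towards background, with most of the signal gone in roughly a minute or two, although the exact rate will vary with how well each cell is permeabilised. The red trace will stay nearly flat, perhaps drifting down slightly, and the Golgi will still be clearly visible in red at the end of the recording.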